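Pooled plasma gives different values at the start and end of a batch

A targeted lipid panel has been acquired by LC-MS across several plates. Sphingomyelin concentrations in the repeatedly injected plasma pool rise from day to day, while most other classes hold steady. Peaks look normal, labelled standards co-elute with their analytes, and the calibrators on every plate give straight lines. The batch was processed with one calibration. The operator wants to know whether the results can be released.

The change follows injection time in a sphingolipid class and survives internal-standard normalisation. That suggests a moving calibration slope, which even an exact deuterated analogue does not rule out. Hold the results, since each is scaled by approximately the slope at injection divided by the slope applied.

Refit every series independently as R = a + bC (area ratio R, concentration C, weight 1/C), and plot b over time. For discovery purposes, a series passes with r² above 0.99 and at least six standards within 25% of target.

Reprocess each injection with the closest passing series in time from that instrument. Use (R − a)/b for calibrators in analyte-free matrix, or R/b for spiked plasma with negligible blanks. A combined fit will not remove the rise.

Compare the pool's CV before and after. Release discovery data when it is within 25% and no trend or steps remain. Otherwise, rerun with fresh curves. Smoothing on the pool by LOESS is another option, and nearest-curve calibration has not been shown to beat it.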